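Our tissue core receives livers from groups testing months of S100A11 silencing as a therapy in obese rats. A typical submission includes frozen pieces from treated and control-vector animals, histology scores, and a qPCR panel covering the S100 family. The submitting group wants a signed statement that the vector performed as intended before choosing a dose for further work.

1. Blot S100A11 and S100A10 in the submitted livers with paralog-specific antibodies. Extended S100A11 silencing can deplete S100A10 protein, which qPCR and short cultures can miss. The evidence is slim and comes from mice, so check before assuming it in rats.
2. Express normalized protein and mRNA as fractions of control values. Protein loss alone suggests a post-transcriptional effect, whereas loss of both suggests cross-targeting or altered transcription.
3. Test early and terminal samples, because silencing can wane.
4. If S100A10 drops, request an S100A10-only group with similar depletion. Labs disagree about whether liver fat then rises or falls, so each model needs its own answer.
5. In that case, also recommend S100A10 restoration and a second shRNA. Subtracting one group's effect from another's is unreliable because effects need not add.
6. Attribute outcomes only to the treatment until S100A10 is shown intact or restored. Its loss could exaggerate an antifibrotic effect and, by promoting tumors in fatty liver, hide an antitumor one.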